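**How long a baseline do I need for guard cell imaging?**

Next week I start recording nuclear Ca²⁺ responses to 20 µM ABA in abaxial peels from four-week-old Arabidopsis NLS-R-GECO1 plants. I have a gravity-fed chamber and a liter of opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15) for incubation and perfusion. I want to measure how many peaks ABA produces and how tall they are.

Five minutes at one frame every ten seconds will do, but make a second bottle without CaCl₂ for perfusion. Opening buffer looks as though it should keep cells quiet, yet its 20 µM calcium can generate nuclear transients big enough to score. You would count too many peaks and underestimate their height because your baseline would be elevated.

Use the original bottle for the three-hour opening step in light. Feed the chamber from the new bottle for the baseline and for 45 minutes with ABA, and avoid leaving peels waiting in it. Chelators are unnecessary. Afterward, five minutes in 100 mM CaCl₂ will show whether silent nuclei can report calcium.

Average the 30 baseline frames for F₀, plot (F − F₀)/F₀, and score excursions that rise and fall by at least 0.5, provided that clears your noise.

This has not been widely replicated, so try both bottles for a whole run with a vehicle switch. You want flat traces without calcium, and wild-type cells that still respond when given ABA.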